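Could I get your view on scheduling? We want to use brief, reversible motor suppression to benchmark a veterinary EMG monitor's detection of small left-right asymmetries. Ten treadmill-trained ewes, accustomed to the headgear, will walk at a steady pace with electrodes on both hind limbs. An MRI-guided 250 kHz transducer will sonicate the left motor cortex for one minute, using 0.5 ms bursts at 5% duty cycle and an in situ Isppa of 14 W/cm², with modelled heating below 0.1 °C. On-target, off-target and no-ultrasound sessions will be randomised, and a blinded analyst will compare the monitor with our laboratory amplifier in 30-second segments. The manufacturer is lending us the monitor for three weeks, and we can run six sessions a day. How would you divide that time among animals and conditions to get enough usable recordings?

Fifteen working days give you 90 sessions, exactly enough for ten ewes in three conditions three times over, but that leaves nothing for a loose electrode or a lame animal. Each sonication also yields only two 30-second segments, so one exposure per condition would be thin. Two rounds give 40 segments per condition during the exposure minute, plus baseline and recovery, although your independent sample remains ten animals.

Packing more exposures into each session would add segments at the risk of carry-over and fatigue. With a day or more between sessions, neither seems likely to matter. Usable segments also require steady walking, so will an awake ewe ignore the beam? Negligible heating does not answer that, and the scalp is exposed before the skull attenuates anything. The answer cannot be calculated and comes from limited experimental findings in sonicated sheep: most tend to shake their heads or move suddenly at about 14 W/cm², even when acclimated. Many settle near 5 W/cm², and some need less. The cause is unknown, and these figures are rough.

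I would give days 1 to 3 to setup and individual dosing. Try ten seconds of sonication in each ewe, starting low and stepping up only while she stays undisturbed. Then confirm on your amplifier that her tolerated setting still reversibly reduces right hind limb activity, probably by only several percent.

Use days 4 to 13 for 60 sessions, giving every ewe two randomised rounds of the three conditions, with her own intensity used both on and off target. Keep the last two days for repeats.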